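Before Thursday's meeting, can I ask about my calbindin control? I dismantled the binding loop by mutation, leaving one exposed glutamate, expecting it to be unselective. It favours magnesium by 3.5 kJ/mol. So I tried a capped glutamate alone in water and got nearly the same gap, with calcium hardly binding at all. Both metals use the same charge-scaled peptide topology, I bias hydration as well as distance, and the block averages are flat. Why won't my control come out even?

Most likely your model underbinds calcium to carboxylate because both metals share one scaling factor. Your expectation was reasonable, since measured acetate constants for the two metals are within about 1 kJ/mol, whereas your gap is a factor of four. Finding it again in capped glutamate largely clears the protein, and biasing hydration addresses the main sampling worry.

Sharing a topology doesn't make the errors cancel. A factor of 0.8 can suit magnesium yet leave calcium hardly binding, probably because calcium retains more of its charge when coordinated by oxygen.

Before Thursday, integrate your existing surfaces separately over the contact and solvent-shared basins, with the proper volume weighting and standard state. Compare each metal's total with acetate, for which log K is roughly 0.5 to 1.2, depending on the source. If magnesium is close and calcium is low with little contact population, that supports my explanation. If including both basins closes the gap, your bound-state cutoff was responsible. Also confirm that each ion uses the same scaling as its peptide, and that no calcium NBFIX survives from the full-charge force field, since that would correct for overbinding twice. Remove it if so.

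Then calibrate each metal separately against acetate. In SPC/E water, start from 0.80 for magnesium and 0.85 for calcium, scaling both the ion and its partner and keeping the box neutral. These values may not carry over to other ion parameters or to proteins. If acetate still misses, use carboxylate parameters developed with your scaled ions, or fit a pair-specific Lennard-Jones distance between calcium and carboxylate oxygen. Try reductions of 1, 2 and 3 percent against acetate data, leaving the interactions with water alone. Reweighting can screen small changes before you rerun. Check that distances to oxygen stay near 0.21 nm for magnesium and 0.23 nm for calcium. Then freeze the parameters and repeat glutamate, the mutant and wild type, checking that the crowded native loop doesn't now overbind. If no setting serves both, consider a polarisable model.

At the meeting, I'd say the control has exposed a probable bias of about 3 kJ/mol towards magnesium. You can show wild type relative to the mutant provisionally, but don't treat that subtraction as a correction, because the error will vary with the number of direct contacts.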